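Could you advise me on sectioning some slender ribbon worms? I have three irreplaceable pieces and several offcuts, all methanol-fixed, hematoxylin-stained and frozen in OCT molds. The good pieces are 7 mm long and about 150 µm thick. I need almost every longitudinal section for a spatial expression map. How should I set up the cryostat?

Re-embed each piece on OCT that your blade has already flattened. Your worms may have frozen askew, which aligning the block face cannot fix, and about 1.2° eliminates all full-length sections.

Cut a blank bed on the chuck, lock the head angle, and mark the rotation. Remove the old OCT while keeping the worm cold, settle its whole length onto the bed, and freeze immediately under chilled OCT. Resume cutting in the same orientation.

Evidence on RNA safety is sparse, so first compare integrity in offcuts with and without re-embedding.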